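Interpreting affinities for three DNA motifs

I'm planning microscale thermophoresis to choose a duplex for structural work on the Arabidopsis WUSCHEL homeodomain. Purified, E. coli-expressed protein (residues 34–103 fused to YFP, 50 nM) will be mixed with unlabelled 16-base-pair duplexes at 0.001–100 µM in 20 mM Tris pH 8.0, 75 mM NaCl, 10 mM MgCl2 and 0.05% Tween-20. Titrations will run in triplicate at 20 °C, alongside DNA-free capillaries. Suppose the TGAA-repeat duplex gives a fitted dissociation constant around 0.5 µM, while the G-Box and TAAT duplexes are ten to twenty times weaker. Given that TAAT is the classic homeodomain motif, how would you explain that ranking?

Let's start with what we are measuring. We follow the fluorescent protein as DNA binds it, and at 50 nM the protein is tenfold below the tightest dissociation constant, so depletion of free DNA is small. The weaker duplexes come out at 5–10 µM, which means that 100 µM takes us to roughly 90–95% saturation. Their plateaus will be less well defined, but hardly enough to create a tenfold gap.

We should ask whether YFP could be supplying some of the binding. It is a compact barrel with a net negative charge at pH 8 and no DNA-recognition surface, and our salt and magnesium will screen weak electrostatic contacts. To create this ranking, it would have to favour one sequence strongly among duplexes of equal length and charge, which is implausible. YFP can also dimerise weakly, but on a scale of roughly 100 µM, far above our protein concentration, so it is unlikely to drive the preference that way either.

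Now we can draw the sites. TAAT is the classic motif mainly because of animal homeodomains, and WUSCHEL belongs to the divergent plant WOX family, so sharing the fold need not mean sharing the preference. A TGAA repeat also offers adjacent sites in the same orientation, where two homeodomains could touch and stabilise each other. A G-Box presents its half-sites in an inverted arrangement, while a lone TAAT offers only one core site. Our ten- to twentyfold difference corresponds to about 1.3–1.7 kcal/mol, which a few favourable contacts could supply.

We should therefore read the ranking as a real preference of the WUSCHEL homeodomain, most plausibly from favourable base contacts combined with cooperative binding on the direct repeat. The constants are apparent values and do not prove cooperativity. We would take the TGAA duplex forward, measuring stoichiometry by calorimetry or SEC-MALS to set the mixing ratio for structural work.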